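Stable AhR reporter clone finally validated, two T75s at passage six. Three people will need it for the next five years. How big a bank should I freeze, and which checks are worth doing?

I'd freeze about 20 master vials and 100 working vials. Three people each thawing every two months will use 90 in five years, and the master bank can supply further working banks.

Expand one flask for the master bank now, keeping the other as insurance. Freeze log-phase cells at 1 to 2 million per vial in serum-containing medium with 10% DMSO, cool at about 1 °C per minute, and transfer to vapour-phase nitrogen the next day. Expand one master vial for the working bank, making 50 vials at a time if that is easier. Split the master between two tanks.

Test-thaw each bank before discarding the live culture. Check viability (ideally above 80%), mycoplasma and sterility without antibiotics, and run a full reference agonist curve, recording basal signal, fold induction and EC50. Authenticate the master once, by STR profiling if it is human or mouse. Integration mapping is unnecessary.

Carry one culture for 20 passages under your usual selection, testing every five, to set a passage limit, since reporters can silence. Reserve a tested serum lot and keep medium out of the light, because serum ligands and tryptophan photoproducts both raise AhR background.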